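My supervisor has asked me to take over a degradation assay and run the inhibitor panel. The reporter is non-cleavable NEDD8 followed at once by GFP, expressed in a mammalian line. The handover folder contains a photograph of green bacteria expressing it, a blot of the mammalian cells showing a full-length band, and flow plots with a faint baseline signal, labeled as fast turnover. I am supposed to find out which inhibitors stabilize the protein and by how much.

GFP begins right where NEDD8 ends, with no linker, and that changes how I read the faint baseline. This arrangement barely fluoresces in mammalian cells, so even a good inhibitor could look inactive by flow. Poor folding or maturation is the likely reason, though that is unproven. The photograph doesn't reassure me, since the fusion is bright in bacteria anyway, and the band only tells me that the protein is there.

My first job is to reclone with an eight-residue linker, which ought to give me a visible reporter that still turns over quickly. The fix has little testing behind it, so I need to measure light per unit of protein in our line.

I'll give the cells 10 µM MLN7243 for two to three hours, then split treated and untreated samples between flow and an unsaturated GFP blot. Dividing the difference in mean fluorescence by the difference in band intensity gives me brightness. A proven destabilized GFP goes on the same membrane. If mine is severalfold dimmer, I'll change the linker or blot the panel. Otherwise I'll confirm turnover with cycloheximide and proceed, blotting any negatives.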